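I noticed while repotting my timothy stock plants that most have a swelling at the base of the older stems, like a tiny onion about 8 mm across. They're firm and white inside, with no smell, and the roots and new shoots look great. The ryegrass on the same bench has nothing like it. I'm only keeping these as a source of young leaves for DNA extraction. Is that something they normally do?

Yes, that's completely normal. Timothy forms a swelling called a haplocorm, often just called a corm, from one or two of the lowest internodes of the stem. It stores carbohydrate, mainly fructans, which supports regrowth after cutting and helps the plant through winter. It is a standard feature for identifying timothy, and ryegrass doesn't make one. Firm, white and about 8 mm across is just what a healthy one looks like.

They develop as the stems elongate and mature, which is why you see them on the older ones. New tillers grow from buds at their base, and the old corms eventually turn brown and shrivel as their reserves are used, so finding a few spent ones next time is no cause for concern either. Leave them attached and repot at the same depth as before. If you want backups, pull off a few rooted tillers with a corm attached and pot them separately.

They make no difference to your DNA extractions. For a steady supply of soft leaves, trim the plants to about 8 to 10 cm every four to six weeks and give them a balanced liquid feed afterwards. Timothy tolerates close, frequent cutting less well than ryegrass does, so allow it to recover between trims. Remove any heads before they shed seed, because seedlings in the pot would mix other genotypes into your stock.

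The young regrowth a week or two after trimming is ideal, and 50 to 100 mg of fresh leaf is plenty for a typical miniprep.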